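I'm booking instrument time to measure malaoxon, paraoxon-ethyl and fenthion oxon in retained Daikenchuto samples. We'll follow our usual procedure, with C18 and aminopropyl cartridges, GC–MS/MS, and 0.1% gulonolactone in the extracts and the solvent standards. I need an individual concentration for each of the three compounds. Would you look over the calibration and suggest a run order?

Your solvent calibration is suitable. What decides it is which oxons you are measuring. In Daikenchuto prepared this way, paraoxon-methyl and fenchlorphos oxon show only about half their real concentration against solvent standards containing gulonolactone, and profenofos runs roughly 30% low. None of those is among your targets. Malaoxon, paraoxon-ethyl and fenthion oxon all recover within 70–120% across the working range of this procedure, so they need neither standards in blank extract nor standard addition.

Make fresh solvent standards covering your reporting range, with the same 0.1% gulonolactone as the samples. Begin the sequence with a reagent blank and the calibration series. Follow these with a blank extract, your routine recovery spike and the retained samples. Put a check standard in at your normal intervals and another at the end to catch drift.

Confirm each peak by retention time and ion ratio, and apply your normal batch acceptance rules. Then calculate all three compounds directly from their solvent curves and report them without a correction factor.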